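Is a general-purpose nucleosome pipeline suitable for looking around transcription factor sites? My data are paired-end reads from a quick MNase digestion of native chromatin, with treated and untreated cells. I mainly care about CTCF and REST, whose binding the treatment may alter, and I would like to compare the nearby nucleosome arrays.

Change its size filter first. Under your conditions, occupied sites can shed fragments near 122–137 bp, so default settings may mistake the factor for a nucleosome. Give those their own curve, and draw the arrays from linker-bearing 162–188 bp fragments, dropping even the textbook 147 bp reads.

Not every lab sees this pattern, so inspect length versus distance from your best-bound motifs. At CTCF, the short class might also reflect fragile nucleosomes. Only interpret its identity or disappearance after factor ChIP in both conditions and H3 ChIP comparing quick with more extensive digestion.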